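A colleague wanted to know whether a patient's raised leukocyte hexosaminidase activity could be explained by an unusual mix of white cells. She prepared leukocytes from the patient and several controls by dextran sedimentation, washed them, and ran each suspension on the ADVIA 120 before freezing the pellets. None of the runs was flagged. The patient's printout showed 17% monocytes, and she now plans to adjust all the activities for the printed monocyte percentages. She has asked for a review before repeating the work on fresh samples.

Neutrophils release myeloperoxidase during even gentle isolation, and the ADVIA 120 relies on that enzyme to recognise them. Depleted neutrophils stain weakly and enter the monocyte gate, with or without a flag. Her adjustment could therefore be correcting for cells that are not there. Because neutrophils are so plentiful, a small spill matters: misreading a tenth of a 60% neutrophil population would double a true 6% monocyte fraction.

She should discard the suspension differentials and repeat the work as follows.

1. Record each donor's count and differential on untouched whole blood.
2. Sediment gently, with matched timing and few spins.
3. Take the suspension's total count from the baso channel, which reads nuclear features and is unaffected. Divide the cells wanted by this concentration to get the aliquot volume.
4. Determine composition by flow cytometry with lineage markers. A stained cytospin is also valid, but 400 cells fix a 6% fraction only to about ±2.3 percentage points, which is coarse for her question.
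5. Multiply each fraction by the cells per pellet, and record the method used.

Whole-blood fractions could later replace flow cytometry, but only if her first donors show adequate agreement, since this assumes equal recovery of cell types.

She should express activity per leukocyte, because leftover red cells supply most of the protein in a dextran pellet. She can then interpret it beside the corrected composition. Monocytes carry roughly two to five times the lysosomal activity of lymphocytes, and granulocytes roughly one and a half to three times. Some lysosomal enzyme will also have escaped during isolation.

Evidence for the gating error is limited and gives no rate to correct by. She can look for it by comparing blood and suspension plots: the neutrophil cloud moves left in the peroxidase plot while the baso pattern stays still.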